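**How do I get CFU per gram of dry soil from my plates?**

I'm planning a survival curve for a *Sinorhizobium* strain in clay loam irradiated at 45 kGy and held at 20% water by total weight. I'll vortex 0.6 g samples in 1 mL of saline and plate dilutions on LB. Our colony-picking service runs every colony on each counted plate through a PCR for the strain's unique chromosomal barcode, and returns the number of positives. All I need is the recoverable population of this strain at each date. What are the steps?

Use the ordinary dilution calculation, with the barcode-positive colonies as your count.

Counts from irradiated soil go wrong when the soil still contains living organisms, as it can after a high dose, and their colonies on a medium such as LB are credited to the inoculant. Every colony in your count is individually confirmed as your strain, and you are making no claim that depends on sterile soil. Your plan is fine as it stands.

1. Record the actual moist mass of each sample. Multiply it by 0.80 to get the dry mass, so 0.6 g becomes 0.48 g.
2. Vortex the sample in 1 mL of 0.85% NaCl. The soil brings 0.12 mL of its own water, making 1.12 mL of liquid.
3. Spin for one minute at 60 × g to settle the coarse particles.
4. Make tenfold dilutions of the supernatant, and spread 0.1 mL of each on LB.
5. Incubate until the colonies are large enough to pick. Choose plates with roughly 30 to 300 well-separated colonies and send them to your service as usual.
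6. Calculate CFU per dry gram as (positive colonies × dilution factor × total liquid volume) ÷ (volume plated × dry mass).
7. Take the base-ten logarithm for each replicate vessel, then find the mean and standard deviation for each date.

For example, if a plate from the thousandfold dilution had 60 positives, you would calculate (60 × 1,000 × 1.12) ÷ (0.1 × 0.48), which is 1.4 × 10^6 CFU per gram of dry soil.

Keep the vortexing time and spin the same on every date so that the samples are extracted alike. Then plot the means against time, and label the axis as recoverable CFU of your strain per gram of dry soil.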